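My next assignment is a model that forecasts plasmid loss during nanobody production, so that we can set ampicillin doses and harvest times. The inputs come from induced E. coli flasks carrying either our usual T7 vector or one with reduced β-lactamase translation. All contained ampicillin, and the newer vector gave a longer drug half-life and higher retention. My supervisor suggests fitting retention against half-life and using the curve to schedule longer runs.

That curve would build in a cause we have not established. The newer vector also makes less marker protein, and it might keep its whole advantage with no drug present. My model would then promise benefits from dosing that really belong to the construct. I am tempted to treat the marker's cost as trivial beside the nanobody's, but I have no grounds for that. I need five things before fitting.

First, I will culture each vector in four conditions: ampicillin alone, inducer alone, both and neither. More replicates in ampicillin would leave the causes entangled.

Second, I will take samples at induction, at intervals of a few hours and after a night's growth. By morning, both populations may be mostly plasmid-free, concealing an earlier difference.

Third, I will estimate retention by dividing selective-agar colonies by plain-agar colonies. The agar must kill the bare host while recovering every carrier, so I will check whether the weak marker needs 20 µg/mL instead of 100.

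Fourth, I will compute gain = newer retention − usual retention, with and without ampicillin. If the gains match, the model needs a construct effect that is independent of selection. If the gain falls without drug, selection earns a share of the explanation.

Fifth, I will measure how long the medium stays above the host's minimum inhibitory concentration and allow selection in the model only during that window. A half-life extrapolation could put the cutoff too early or too late.

I will label any drug-independent effect as probable burden, since this design does not measure burden directly. I will not promise longer runs or higher yield without measuring them, because loss may merely be postponed and the benefit varies with the protein. Repeated dosing could make selection important, so it needs its own cultures before I forecast it.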